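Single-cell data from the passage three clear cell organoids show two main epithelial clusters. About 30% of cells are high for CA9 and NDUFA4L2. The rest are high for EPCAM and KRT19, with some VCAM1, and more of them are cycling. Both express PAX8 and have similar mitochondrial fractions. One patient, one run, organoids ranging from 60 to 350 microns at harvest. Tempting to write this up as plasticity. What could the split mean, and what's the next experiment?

My best bet is tumour cells alongside normal kidney epithelium, which often overgrows these cultures. CA9 and NDUFA4L2 fit clear cell tumour, while EPCAM, KRT19 and VCAM1 fit injured tubular cells. PAX8 marks both.

Hypoxic cores in the larger organoids could also induce CA9 and NDUFA4L2. Plasticity requires both clusters to be tumour.

First infer copy number from your existing data against a normal kidney reference, looking for 3p loss. Then sort CA9-high and CA9-low cells and test both for the patient's VHL mutation.

If only the CA9-high cells carry it, you have a mixture, so enrich them soon. Keep EGF, but try omitting any R-spondin 1 and A83-01, which help normal kidney while tumour cells generally manage without. This may not stop overgrowth, so track the VHL mutant fraction in both media.

If both or neither carry the mutation, stain sections for CA9 and pimonidazole, since shared central staining suggests hypoxia. If both are mutant, show that single-cell clones regenerate both states before claiming plasticity.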